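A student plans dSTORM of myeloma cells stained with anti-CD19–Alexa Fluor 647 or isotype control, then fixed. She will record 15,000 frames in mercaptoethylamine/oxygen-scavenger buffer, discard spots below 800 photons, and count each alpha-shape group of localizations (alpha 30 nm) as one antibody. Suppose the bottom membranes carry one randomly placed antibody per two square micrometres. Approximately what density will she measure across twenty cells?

I'll follow one bound antibody through to its count. First it needs a working dye that blinks during recording. Conjugates typically carry several dyes, and Alexa Fluor 647 in this buffer blinks repeatedly over 15,000 frames, usually giving thousands of photons per event. The 800-photon cut discards some localizations but rarely all of an antibody's. Unlabelled, bleached or undersampled antibodies might cost roughly 10–20%.

Next, could its localizations split into several groups? They scatter with a precision of roughly 10 nm around dyes on a molecule 10–15 nm across. An alpha of 30 nm comfortably joins that cloud. Doubling the count would require the typical antibody to split, which would take substantial uncorrected drift or movement after fixation.

Could neighbours merge instead? At 0.5 per square micrometre, the mean nearest-neighbour distance is about 700 nm. The chance of a neighbour within even 60 nm is π × 0.06² × 0.5, or about 0.6%, which is negligible.

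I expect her to measure about 0.5 antibodies per square micrometre, perhaps slightly less, with the isotype control showing any background. For a bottom membrane of roughly 100 square micrometres, that means 40–50 groups per cell, or approaching a thousand across twenty cells.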